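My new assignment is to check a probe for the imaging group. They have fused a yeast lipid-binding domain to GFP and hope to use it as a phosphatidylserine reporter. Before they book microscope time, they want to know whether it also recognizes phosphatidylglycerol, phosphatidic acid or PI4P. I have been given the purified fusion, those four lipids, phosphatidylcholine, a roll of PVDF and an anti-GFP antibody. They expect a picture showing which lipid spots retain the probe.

A claim of selectivity rests on the blank spots, so I have to be able to trust them. If I blocked before adding the probe, as I do for westerns, I could lose real signals and make it look more selective than it is. Head groups project less than about 1.5 nm, and the working explanation, still unproven, is that bulky blocking proteins bury them. **The first solution my dried membrane meets must hold both blocker and probe.** The probe can then compete for lipid while the far more abundant milk protein covers the PVDF.

I will begin by diluting each lipid tenfold from 10 to 0.01 mg/mL in 65:35:8 chloroform:methanol:water. I will apply 0.5 µL drops and leave them to dry for an hour.

During that hour, I will dissolve 5% skimmed milk in PBS with 0.1% Tween 20 (PBST). Last week's bottle could ruin the run, so it has to be fresh. I will add the fusion at 2 µg/mL, slide the dry membrane in and rock it overnight at 4°C.

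In the morning, I will give it four 10-minute PBST washes, an hour in anti-GFP, four more washes, an hour in HRP-conjugated secondary and a final four washes. Both antibodies will be in blocking buffer at room temperature. I will keep the chemiluminescence exposure below saturation.

For controls, I need a solvent spot, phosphatidylcholine as an expected nonbinder, an unrelated GFP-tagged protein and an established binding pair. Weak spots will call for more concentrated lipid, since bigger drops just widen them and more probe risks false signals.

This order has only modest evidence behind it, so I will also pre-block a replicate, give it the same overnight incubation and photograph both together. Spots can mislead in either format, and I will verify new interactions by liposome sedimentation before reporting back.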